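Tiny projections called villi drop off mouse intestine during overnight culture. They can contain the whole detectable gene response to a stimulus, so RNA from the remaining tissue suggests that nothing happened. In general, a target that travels with the waste looks scarce in whatever is kept.

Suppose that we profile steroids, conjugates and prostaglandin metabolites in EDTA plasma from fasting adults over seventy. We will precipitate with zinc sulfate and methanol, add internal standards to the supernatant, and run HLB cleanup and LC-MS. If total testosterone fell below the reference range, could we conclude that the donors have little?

Match the parts before answering.

| Role | Intestine | Plasma |
|---|---|---|
| Kept | Gut wall | Supernatant |
| Discarded | Shed villi | Protein pellet |
| Lost with it | Induced RNA | Probably bound analytes |
| Tempting verdict | No response | Low hormone |

We could not, because poor recovery would look the same, and these standards enter too late to correct it.

Villi can be collected afterwards, whereas plasma is best treated beforehand. Proteinase K digestion raises recovery, although phosphoric acid pretreatment can lower it. Put the standards into the plasma, and digest with 0.4 mg/mL enzyme and 5 mM CaCl2 at 37 °C for 15 minutes. Then precipitate, spin, and load onto HLB at 25% methanol. Confirm accuracy with reference plasma before calling any donor low.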